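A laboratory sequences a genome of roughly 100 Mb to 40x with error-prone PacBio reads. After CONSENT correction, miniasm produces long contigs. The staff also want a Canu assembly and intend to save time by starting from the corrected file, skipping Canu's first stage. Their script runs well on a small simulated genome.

**Which reads should Canu receive, and why?**

It should receive raw reads. Replacing its correction with CONSENT can lower NGA50 roughly ten- to thirtyfold and lose about a third of a real assembly.

**Why are the earlier successes insufficient?**

Miniasm can tolerate reads that fail in Canu, and small or simulated genomes can conceal damage or reverse rankings.

**What should the staff compare?**

Because evidence is limited, they should compare contiguity, length and accuracy across full Canu, their draft, and raw-read miniasm followed by polishing. Early correction can fragment miniasm too.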